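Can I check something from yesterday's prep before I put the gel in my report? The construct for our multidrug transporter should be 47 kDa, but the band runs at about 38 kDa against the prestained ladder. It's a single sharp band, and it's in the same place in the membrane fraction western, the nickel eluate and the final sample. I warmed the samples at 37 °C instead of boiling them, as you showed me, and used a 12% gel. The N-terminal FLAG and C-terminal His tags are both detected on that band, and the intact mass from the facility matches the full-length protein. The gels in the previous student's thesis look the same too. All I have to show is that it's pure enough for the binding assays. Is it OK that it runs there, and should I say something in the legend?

Yes, that's fine, and the gel can go in your report. Helical membrane proteins commonly run 10 to 30% below their true mass because they bind SDS differently from soluble markers and don't fully unfold. Both terminal tags and the intact mass confirm that yours is full length, and a single sharp band in the final sample is the evidence of purity you need.

For the legend, you could write: "The purified transporter (calculated mass 47 kDa) migrates at approximately 38 kDa on 12% SDS-PAGE, as is common for helical membrane proteins. Samples were warmed at 37 °C without boiling. Full-length protein was confirmed by intact mass spectrometry and detection of both terminal tags." Add the stain and amount loaded, then go ahead with your binding assays.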